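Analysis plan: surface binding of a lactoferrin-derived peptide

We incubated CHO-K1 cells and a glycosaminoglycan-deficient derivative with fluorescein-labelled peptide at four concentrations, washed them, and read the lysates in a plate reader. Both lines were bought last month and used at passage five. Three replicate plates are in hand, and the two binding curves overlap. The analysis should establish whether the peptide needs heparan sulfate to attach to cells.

First, stain both lines for heparan sulfate (HS) with antibody 10E4 at the assay passage, and inspect flow cytometry histograms against secondary-only controls. Even young mutant stocks can harbour HS-positive cells that take over within weeks, which lysates conceal. How often this happens is unknown. If the mutant is mixed, subclone it and repeat binding with a negative clone and a positive sibling. Overlapping curves will support HS independence only if the mutant was uniformly negative, the parent positive and assay background excluded. Otherwise, we will report them as inconclusive.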